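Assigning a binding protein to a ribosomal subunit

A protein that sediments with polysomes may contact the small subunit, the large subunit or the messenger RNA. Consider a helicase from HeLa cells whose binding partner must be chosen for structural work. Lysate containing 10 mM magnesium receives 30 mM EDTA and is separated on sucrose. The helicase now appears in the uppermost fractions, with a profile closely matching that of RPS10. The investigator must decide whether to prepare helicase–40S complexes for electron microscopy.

The matching profiles do not establish 40S binding. Magnesium stabilizes the folded rRNA on which ribosomal proteins sit, and chelating it releases some of them. At this EDTA concentration, RPS10 (eS10) appears to leave the small subunit almost entirely. The helicase and RPS10 may therefore coincide simply because neither sediments far. Large-subunit markers also need care, since RPLP0 (uL10) is partly released and RPL5 can depart in the 5S RNP.

A sound assignment begins with the RNA. Fractionate treated and untreated portions of the same lysate, retaining the loading zone and all fractions below it. Recover RNA and protein from each, and map the subunits by absorbance and by 18S and 28S rRNA. Each condition needs its own map, as the loosened subunits sediment more slowly than native ones.

Next, probe the complete series and the input for the helicase and the markers. Any replacement for RPS10 must first be shown to accompany 18S rRNA in the same buffer. Divide each signal by the share of its fraction applied to the gel, then calculate:

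Released share = corrected signal in light fractions without the corresponding rRNA / corrected signal in all fractions.

Finally, verify the loss of polysomes and 80S ribosomes, the integrity of the rRNA, and the full length of the proteins at the top. These checks distinguish release from degradation.

A helicase that follows 18S rRNA is a reasonable candidate for 40S complexes. One that moves to the top remains unassigned, because even an authentic subunit protein can do so. Its binding should be tested with magnesium present before microscopy begins.

The evidence for RPS10 loss is narrow and qualitative, so retention must be checked for each cell type, buffer and dose.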